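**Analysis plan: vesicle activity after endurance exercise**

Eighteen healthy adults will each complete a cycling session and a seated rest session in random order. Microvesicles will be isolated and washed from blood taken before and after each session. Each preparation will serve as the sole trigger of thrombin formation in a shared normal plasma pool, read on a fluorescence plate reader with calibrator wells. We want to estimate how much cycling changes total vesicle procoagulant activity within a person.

**Rationale.** We will block tissue factor pathway inhibitor (TFPI) in the pool, because resting vesicles are a weak trigger. Merely omitting corn trypsin inhibitor and phospholipid would leave many curves late, poorly repeatable and unfinished. These yield no endogenous thrombin potential (ETP), and their peaks are overestimated because the alpha-2-macroglobulin correction is missing. Excluding them would remove the very baselines we need.

**Plasma.** Pool donors will be bled into low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, to keep blanks flat. The first tube will be discarded. Blood will be spun at 2,000 g for 15 minutes at room temperature, and the plasma pooled, respun and frozen in aliquots at −80°C.

**Blockade.** Thawed plasma will be incubated with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. We will start at 100 µg/mL and titrate against resting samples and blanks.

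**Measurement.** Duplicate wells will hold 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Calibrators will use identically treated plasma. We will add neither corn trypsin inhibitor, which suppresses the vesicles' contact-pathway signal, nor phospholipid, which masks differences. After 10 minutes of warming, we will add calcium and fluorogenic substrate and record for 90 minutes.

**Acceptance.** Before the main run, treated blanks must stay flat and resting curves must return to baseline. Exceeding the blank will not suffice. We will aim for duplicate coefficients of variation of roughly 10% or less.

**Analysis.** Peak thrombin is the primary outcome, with lag time and ETP secondary. We will subtract each person's change during rest from their change during cycling, and report the mean difference with its 95% confidence interval.

**Limits.** Supporting evidence is modest, particularly for tube choice, so we will verify performance locally. Results describe isolated vesicles with a natural brake removed, and cannot establish anyone's thrombosis risk.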